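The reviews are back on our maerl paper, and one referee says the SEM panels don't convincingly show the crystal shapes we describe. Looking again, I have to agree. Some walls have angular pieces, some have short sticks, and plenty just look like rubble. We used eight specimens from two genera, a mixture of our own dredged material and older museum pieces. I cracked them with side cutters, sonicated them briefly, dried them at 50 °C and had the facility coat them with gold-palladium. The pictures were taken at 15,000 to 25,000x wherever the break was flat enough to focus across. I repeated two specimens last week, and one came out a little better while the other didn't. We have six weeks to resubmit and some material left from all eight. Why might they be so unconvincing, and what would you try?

My best bet is that you are imaging walls broken in different directions and through different layers and tissues. Side cutters crush as they split, and choosing flat areas doesn't select comparable walls. Rods can look like grains end on and plates like sticks edge on, while crushed walls look like rubble. I would score a branch and snap it, or split it with one tap on a fresh razor blade, aiming along its axis. Make several pieces and keep those showing long, continuous cell files.

If either genus is Lithophyllum, the outer wall crystals can look like rubble even in cleanly broken perithallus, the bulk of the branch. Look for face-on plates between filaments of the hypothallus, in maerl usually prostrate cells overgrowing a buried conceptacle. Results vary between labs, so compare both tissues in one specimen first, and name the tissue in each caption.

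Next comes alteration, particularly in dead-collected maerl, old branch interiors and museum pieces once stored in formalin. Pitted or rounded crystals suggest dissolution, while blocky growth into cell cavities suggests cement. Cleaning won't reverse either, so use live-collected branches, but don't reject hypothallus just for its age.

Organic matter may also be masking the crystals. Try about 1% sodium hypochlorite for 10 to 15 minutes, rinse briefly in water adjusted to pH 8 to 9, then in ethanol, and air dry. Skip sonication, which can damage exposed walls. Drying at 50 °C is unlikely to be the problem. Ask about the coating too, since a thick layer rounds fine edges. Aim for 3 to 5 nm of platinum or iridium, and use a field emission SEM at 3 to 5 kV and about 5 mm working distance.

In week one, compare cutters against snapping, each with and without bleach, on one recent and one museum specimen of the same genus. Improvement with snapping implicates the fracture, improvement with bleach implicates organics, and a persistently poor museum piece suggests alteration. Then run all eight with the best method, imaging the same tissue and wall layer in about ten cells each. Pair every close-up with a locator image, and have a colleague score the shapes blind.

If fractures remain ambiguous, try polished, lightly etched resin sections. Should the shapes still not recur consistently, narrow the claim in the paper.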